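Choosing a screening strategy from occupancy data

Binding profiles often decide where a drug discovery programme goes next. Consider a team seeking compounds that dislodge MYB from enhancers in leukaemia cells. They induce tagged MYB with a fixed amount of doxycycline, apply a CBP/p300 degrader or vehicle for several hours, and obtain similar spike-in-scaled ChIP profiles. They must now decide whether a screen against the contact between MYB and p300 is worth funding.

The funding decision should wait until the profiles have been compared at equal MYB abundance. ChIP signal reflects both how much protein is present and how well each molecule binds. Although coactivator removal might be expected to lower expression, even a short treatment can raise the output of an inducible transgene. Additional MYB could thus sustain the peaks while binding weakens, and a useful target would be discarded. Spike-in scaling preserves this distortion, and saturable or cooperative binding defeats simple arithmetic correction.

The remedy begins with a quantitative immunoblot of nuclear MYB under the exact ChIP schedule. This check matters because the rise has little documentation, and masking is an inference from it. Where levels differ, the team tests a range of doxycycline doses with degrader present and adopts the one matching the vehicle level. ChIP is then repeated, with abundance and depletion confirmed in the same harvest.

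Loss at previously p300-rich enhancers, supported by an expression-matched interaction mutant, favours the screen. Retention suggests that disrupting the contact would not dislodge MYB within that period.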